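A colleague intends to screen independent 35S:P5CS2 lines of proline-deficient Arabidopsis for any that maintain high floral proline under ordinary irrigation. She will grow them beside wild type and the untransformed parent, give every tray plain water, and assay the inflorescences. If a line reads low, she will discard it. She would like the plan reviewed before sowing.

The plan is sound. There is a setting in which discarding such lines is wasteful. In Col-0 plants homozygous for p5cs1 and heterozygous for p5cs2, 35S:P5CS2 leaves floral proline low, but 100 mM NaCl twice weekly from the start of flowering brings it to about the unstressed wild-type level. Someone who simply needed proline in those flowers should keep the lines and salt them, along with their controls.

Her goal, though, is high floral proline under ordinary irrigation. A line that needs salt fails that requirement, and salting the trays could lead her to select exactly the plants she wants to exclude.

She is also sampling the right tissue. Proline can be high in young plants and fall at flowering, so a rosette screen would not answer her question. The parent grown alongside will show whether a line offers a clear increase, and finding many low lines would be no reason to change the conditions. She should proceed with plain water and drop the low lines as proposed.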